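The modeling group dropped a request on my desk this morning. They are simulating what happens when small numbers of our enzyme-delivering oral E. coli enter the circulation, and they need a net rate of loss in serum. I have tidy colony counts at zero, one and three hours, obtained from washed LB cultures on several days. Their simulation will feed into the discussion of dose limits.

The standard move is to fit a decay slope to these counts, but that assumes bacteria leaving the gut resemble bacteria leaving LB. Even the sign could be wrong. Probiotic E. coli that serum kills after rich broth can replicate in it after glucose minimal medium, and the model would then predict loss where there is growth.

My first job is a paired experiment. I will inoculate LB and M9 glucose from washed starters, harvest at the same growth phase, and expose washed cells promptly to normal and heat-inactivated serum. Letting LB cultures reach stationary phase or adding bile isn't a dependable substitute.

For each medium I'll compute r = ln[CFU(t)/CFU(0)]/t, allowing positive values. The highest rate in normal serum becomes the cautious input, and I'll send the others alongside it.

Support for M9 as a gut proxy comes from little mouse work, so I also want a rate from fecal bacteria that have never been recultured. I must remind the modelers that growth in serum doesn't itself demonstrate escape or disease.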